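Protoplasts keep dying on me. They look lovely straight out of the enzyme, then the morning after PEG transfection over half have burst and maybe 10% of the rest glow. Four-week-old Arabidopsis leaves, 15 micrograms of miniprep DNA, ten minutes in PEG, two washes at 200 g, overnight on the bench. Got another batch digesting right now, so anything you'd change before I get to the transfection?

My first suspect is the miniprep DNA, since carryover of endotoxin and salt can cause both death and poor expression. Rough handling comes next. Here is what I'd change today:

1. Borrow a transfection-grade midi or maxiprep if you can. Otherwise, clean up and concentrate yours, though that may leave endotoxin behind. Aim for 10 to 20 micrograms in 10 microliters per 100 microliters of cells.

2. Spin at 100 g for one to two minutes with the brake low. Use round-bottom tubes and wide-bore tips, and resuspend by rocking, because the cells are especially fragile after PEG.

3. Rest the washed cells in W5 on ice for 30 minutes, then count and resuspend in MMG at 200,000 per mL. Too many cells for the DNA lowers efficiency.

4. Make fresh 40% PEG 4000 with 0.2 M mannitol and 100 mM calcium chloride now, as it dissolves slowly. Add an equal volume to the cells and DNA, tap until uniform, and try five minutes. Stop by gently adding two volumes of W5.

5. Leave them overnight in WI (0.5 M mannitol, 20 mM KCl, 4 mM MES, pH 5.7). Check that recipe against yours, since a dilute medium will burst them. Keep them in a shallow layer in a BSA-coated plate, covered, at about 22°C and out of the sun.

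Set aside three small control aliquots: no PEG, PEG without DNA, and PEG with your old miniprep. If only the last dies, it's the DNA. If both PEG samples die, it's the PEG or washes, so try a final concentration of 10 to 15% next. If all three die, remake the overnight medium, then try a digest of no more than three hours using leaves from unstressed plants.

Have a look at six to eight hours if you can. GFP from a strong promoter is often visible by then, so you may get your data before any overnight losses.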